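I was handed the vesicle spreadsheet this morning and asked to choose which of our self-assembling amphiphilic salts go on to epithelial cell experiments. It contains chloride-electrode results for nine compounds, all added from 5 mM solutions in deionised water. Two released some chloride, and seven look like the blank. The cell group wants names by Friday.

I can't exclude those seven yet, because salts like these can look dead from water and still transport from DMSO. I'll switch to 5 mM neat DMSO stocks and rerun everything, adding directly and subtracting solvent controls. Will that matter here? Reports conflict, and mostly aqueous stocks sometimes do just as well in pH-gradient assays, though no one knows why. So I'll run water and 95:5 water/ethanol alongside, with doses and vesicles matched. Then I'll choose, giving the cell group the stock solvent and concentration behind every number.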